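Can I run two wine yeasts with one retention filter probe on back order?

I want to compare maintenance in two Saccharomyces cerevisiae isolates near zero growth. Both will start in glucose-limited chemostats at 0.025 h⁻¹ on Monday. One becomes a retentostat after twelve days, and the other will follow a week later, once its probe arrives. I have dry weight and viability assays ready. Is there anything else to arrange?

Best answer: Inoculate the second reactor a week later, so both isolates spend twelve days in the chemostat, and confirm steady state before switching. The familiar five volume changes describe medium washout and do not guarantee equal adaptation to scarcer glucose. In recombinant Komagataella phaffii, roughly an extra week can nearly double subsequent maintenance and reduce viability, despite adding few generations. That evidence is narrow, so match durations as a precaution without assuming the same effect in wine yeast. To learn how much delay your isolates tolerate, compare replicated runs at two durations.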